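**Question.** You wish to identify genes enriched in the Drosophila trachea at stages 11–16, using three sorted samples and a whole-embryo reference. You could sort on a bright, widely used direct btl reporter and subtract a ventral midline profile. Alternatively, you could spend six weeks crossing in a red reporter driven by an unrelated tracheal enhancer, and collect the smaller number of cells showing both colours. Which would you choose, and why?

**Model answer.** The first design lets one marker define a cell type, and assumes that its exceptions are all known. Development reuses genes across lineages, so such lists are often incomplete. In early chick retina, the traditional ganglion cell marker neurofilament-M also appears briefly in precursors of every other neuronal class, inflating ganglion cell counts.

Here the known exception is the midline. Any further tissue expressing the reporter would be collected without correction, weakening true tracheal enrichment and adding false candidates.

Such tissues exist, because btl also labels amnioserosa, lateral ectoderm and endoderm. A microscopist can disregard them, but a sorter cannot. This sort enriches trachealess only some twofold, and removing midline genes does not make it tracheal.

I would therefore take the two-colour route, provided that the patterns overlap only in trachea. I would examine both channels at high gain in whole embryos of each stage, then test several gates by qPCR against whole embryos. Tracheal markers should be enriched far more than single-minded or markers of the other three tissues, and mesodermal twist should be depleted. If an off-target marker kept pace with the tracheal ones, I would change the second enhancer.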